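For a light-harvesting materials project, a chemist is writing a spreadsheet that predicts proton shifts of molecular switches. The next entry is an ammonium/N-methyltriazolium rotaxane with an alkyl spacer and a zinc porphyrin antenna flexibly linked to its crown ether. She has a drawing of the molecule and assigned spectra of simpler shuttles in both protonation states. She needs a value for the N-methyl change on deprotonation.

An observed shift is a population average over rapidly interconverting conformers: δ = Σpᵢδᵢ. Any conformer that places a proton above a porphyrin face pulls that average upfield.

Let δ₀ be the methyl shift without either neighbour, P the average porphyrin shielding, and C the crown shielding. Then δ(acid) = δ₀ − P(acid), while δ(base) = δ₀ − P(base) − C. Subtraction gives:

Δδ = P(acid) − P(base) − C.

Simple shuttles and extended drawings leave only −C, predicting an upfield change. But the protonated dication probably folds tightly, setting the porphyrin beside the vacant triazolium, and the crown's arrival loosens this arrangement. The drop in P then exceeds C. She should enter about +0.6 ppm, downfield.

That magnitude is approximate, and the mechanism relies chiefly on implicit-solvent modelling. To examine it, search both states repeatedly with CREST and GFN-xTB, retaining closed, half-open and open conformers. Rank them by G = E(gas, DFT) + G(thermal) + ΔG(solvation), normalize the weights exp(−ΔG/RT), and see whether the populated structures put the methyl over the porphyrin more often before deprotonation.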